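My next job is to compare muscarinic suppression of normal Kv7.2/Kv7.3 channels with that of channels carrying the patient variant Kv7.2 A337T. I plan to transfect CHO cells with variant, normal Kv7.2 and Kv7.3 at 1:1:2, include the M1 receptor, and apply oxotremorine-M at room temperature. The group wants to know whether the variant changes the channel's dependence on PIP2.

The natural first move is to compare percent suppression and call the less suppressed channel the tighter binder. That would mislead me here. A337T channels tend to lose a smaller fraction on M1 activation, with wide scatter, yet they need more PIP2. They start at roughly 40% of normal current, which a percentage of baseline conceals.

So my most useful measurement is current density at +40 mV for each genotype, with and without PIP5K to boost PIP2 synthesis. Wild type should gain about half again, showing that the enzyme works. I expect the variant to gain about fourfold and draw level.

For timing, I'll use sister cells carrying a voltage-sensitive phosphatase, stepping to +100 mV for 10 seconds and then watching recovery at −20 mV for 30 seconds. I'll keep those two time courses separate and set them beside the densities.

If the small current catches up but decays slowly, my conclusion will be that A337T raises the PIP2 requirement and slows the response to depletion. I'll leave binding strength unranked.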